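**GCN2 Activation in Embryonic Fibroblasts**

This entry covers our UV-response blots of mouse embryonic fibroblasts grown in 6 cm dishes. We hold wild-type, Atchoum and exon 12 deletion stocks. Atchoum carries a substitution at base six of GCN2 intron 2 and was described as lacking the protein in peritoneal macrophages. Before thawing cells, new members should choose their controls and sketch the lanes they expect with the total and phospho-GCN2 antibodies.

1. **Draw a total GCN2 band in both Atchoum lanes.** These fibroblasts make GCN2 with or without UV. The coding exons survive and the donor site may remain usable, so copying the macrophage blank gives the wrong prediction.
2. **Thaw all three stocks.** The deletion supplies the true negative for both antibodies.
3. **Prepare untreated and irradiated dishes.** Give 50 mJ/cm², allow 30 minutes of recovery and lyse directly in denaturing buffer to preserve phosphorylation.
4. **Run all six lysates on each of two membranes.** Probe one for total and one for phospho-GCN2, since absent phosphorylation does not mean absent protein. Reprobing after peroxide leaves bound antibody that may obstruct detection.
5. **Read Atchoum against the deletion.** A band shared only with wild type indicates residual GCN2, while one in every genotype suggests cross-reactivity.
6. **Divide the loading-normalized Atchoum signal by wild type's.** Existing evidence is unquantified, so measure your own fraction.
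7. **Use the deletion when GCN2 must be absent.** Atchoum is potentially leaky, although its protein may not be full-length or functional.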